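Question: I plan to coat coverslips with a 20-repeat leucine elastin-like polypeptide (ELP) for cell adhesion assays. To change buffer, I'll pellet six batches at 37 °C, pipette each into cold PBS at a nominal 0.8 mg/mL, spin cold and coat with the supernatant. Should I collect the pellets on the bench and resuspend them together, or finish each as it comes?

Best answer: Your nominal concentration assumes that a cleanup removes none of the material you want. Yet a separation sorts by physical behaviour, and any target that behaves like the waste leaves with it. Lipid chemists meet this when they remove fat with hexane: some ceramides, the lipids they hoped to measure, get poured away too.

Your equivalent of the hexane is the cold pellet. If ELP stays there, the coating solution will be weaker than you think, and you could blame poor adhesion on the polymer.

Finish each batch as it comes. Short, hydrophobic ELPs can remain aggregated far below the temperature at which they assembled, even though longer versions dissolve readily. Yours may assemble at 15–20 °C, so the bench counts as warm. Heat only until it aggregates, spin promptly and chill the pellet at once. The risk is greater above roughly 0.4 mg/mL, so use over 2.5 mL of ice-cold buffer per milligram if your coating allows. Then bath sonicate on ice for an initial 30 minutes before the cold spin. Not every lab sees this problem, so compare supernatant and pellet from a small trial on a gel before committing all six batches.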